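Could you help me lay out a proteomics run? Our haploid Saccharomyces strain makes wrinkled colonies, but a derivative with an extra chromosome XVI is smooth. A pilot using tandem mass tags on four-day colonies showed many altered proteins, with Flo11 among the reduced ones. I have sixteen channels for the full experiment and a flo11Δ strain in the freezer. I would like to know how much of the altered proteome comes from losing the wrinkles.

You need one more strain, a smooth mutant that still makes Flo11. Losing wrinkles can have very little effect on expression, whereas deleting FLO11 shifts many genes, including its upstream regulators TEC1 and MGA1. Your disome is already low in Flo11, so it could resemble the knockout for reasons unrelated to shape.

1. Delete the cell wall gene CIS3 in the euploid parent. Obtain two independent isolates each of cis3Δ and flo11Δ, and check that they are equally smooth. If cis3Δ wrinkles, try other structural genes.
2. Grow everything together. Give four channels each to the parent, disome, cis3Δ and flo11Δ, dividing each deletion's channels between its isolates.
3. Normalize without chromosome XVI proteins and calculate log2 ratios to the parent. Subtracting one corrects for doubled dosage on that chromosome, but some proteins are buffered, so interpret those separately.
4. Verify that cis3Δ retains most of its FLO11 expression. Use RT-qPCR if peptide coverage is poor.
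5. Take the smooth mutant with the smallest response as your best estimate of the shape effect, allowing that it may have side effects too.
6. Plot each deletion against the disome and compare magnitudes among the strongest responders. Overall correlations can look alike even when one mutant barely moves.
7. Call similar shifts in all smooth strains candidate shape effects. Describe those shared with flo11Δ but missing from the quiet mutant as consistent with reduced Flo11. Shifts confined to the disome point to other effects of the chromosome.
8. Restore FLO11 expression in the disome and see whether the shared shifts reverse, since signaling by Flo11 is still an inference.

This reasoning rests on RNA from one background on rich medium, so your run must establish whether cis3Δ is also quiet at the protein level. Photograph the colony edges, which may stay irregular in both deletions, and remember that whole-colony extracts can hide local responses.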